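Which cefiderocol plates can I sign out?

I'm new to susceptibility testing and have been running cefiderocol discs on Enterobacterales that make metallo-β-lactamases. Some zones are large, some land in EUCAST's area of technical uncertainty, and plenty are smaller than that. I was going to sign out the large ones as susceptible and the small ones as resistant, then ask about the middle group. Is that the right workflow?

Best answer: A zone reflects the disc and agar as well as the bacterium. Cefiderocol uptake depends on iron, and these organisms often sit near the breakpoint, so susceptible isolates can produce zones even below the uncertain range. Possibly most of your small zones are misleading.

Sign out only the clearly susceptible group. Test both other groups by iron-depleted broth microdilution before reporting or counting them, calling ≤2 mg/L susceptible and higher values resistant, subject to current breakpoints. Evidence across brands is limited, so keep paired results to check yours.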